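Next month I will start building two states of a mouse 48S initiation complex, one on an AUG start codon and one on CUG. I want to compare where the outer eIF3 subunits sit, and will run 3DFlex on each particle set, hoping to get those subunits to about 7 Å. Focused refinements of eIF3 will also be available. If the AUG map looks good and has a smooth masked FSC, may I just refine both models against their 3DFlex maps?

Please decide separately for each state, and take the mask off before you do. One 48S state can support full refinement against its 3DFlex map while another shows spurious correlation at fine resolution. That warning appears in the unmasked half-map FSC even when the tightly masked one is smooth. I think overfitted background noise is responsible.

For each particle set, overlay masked and unmasked curves from 3DFlex and focused refinement, extending to Nyquist. Note where any shelf or climb exclusive to unmasked 3DFlex begins, and compare the outer subunits in both maps. Where the unmasked curves are clean, go with the better density.

An affected map can still show those subunits far more clearly, so keep it. What follows is my working preference rather than a guarantee of better coordinates. For 7 Å subunits and an onset near 4 Å, low-pass that map to 8 Å and fit only the mobile subunits, starting from published or predicted structures. Build the remainder into the focused map, and refine that state's full model against the focused map.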